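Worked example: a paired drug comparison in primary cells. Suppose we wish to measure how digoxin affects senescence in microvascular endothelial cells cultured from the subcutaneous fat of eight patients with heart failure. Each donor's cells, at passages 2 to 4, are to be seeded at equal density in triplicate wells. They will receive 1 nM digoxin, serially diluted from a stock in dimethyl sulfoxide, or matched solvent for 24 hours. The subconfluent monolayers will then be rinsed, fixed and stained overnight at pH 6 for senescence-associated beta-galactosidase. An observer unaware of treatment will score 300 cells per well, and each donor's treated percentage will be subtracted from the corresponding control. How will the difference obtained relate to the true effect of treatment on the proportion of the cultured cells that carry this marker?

Because you score only the cells that remain after rinsing, it is worth asking whether digoxin could kill enough to distort the percentage. To move 30% positive cells to 20% through loss alone, it would have to remove about 40% of the positives while sparing the negatives. Indiscriminate death would leave the proportion unchanged. Also, 1 nM is about a therapeutic plasma concentration and below the tens of nanomolar or more usually needed to kill human cells, so substantial toxicity in 24 hours is unlikely. Any selective removal of senescent cells would itself be a real change in the culture's composition.

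Crowding or staining conditions can also shift beta-galactosidase positivity, but your cultures are subconfluent, solvent-matched and paired within donor, leaving little room for a treatment-specific artefact.

Your difference should therefore be an essentially unbiased estimate of the true effect on the marker-positive proportion, with a positive value meaning that digoxin lowered it. At around 30% positivity, counting error is roughly two percentage points per donor and under one for the eight-donor mean, before well and donor variation. The effect may be small after only 24 hours, and the percentage alone will not tell you whether cells lost the marker or were selectively removed.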